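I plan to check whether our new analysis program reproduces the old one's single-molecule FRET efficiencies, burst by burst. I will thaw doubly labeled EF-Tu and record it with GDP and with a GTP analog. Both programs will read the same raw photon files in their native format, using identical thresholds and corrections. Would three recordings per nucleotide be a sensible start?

File conversion would be most people's concern, but your programs read the originals.

Using thawed protein catches my eye, because freezing can change a sample that still looks healthy. Labeled EF-Tu can unpredictably develop a population at efficiency 0.9–1, even when flash-frozen in 25% glycerol. Anyone estimating its compact fraction should therefore prefer never-frozen protein.

That error requires interpreting the bursts as native conformations, however. You are asking whether two calculations agree on identical photons. Any spurious molecules enter both, and should receive the same efficiency from each.

Use your thawed protein and make the six recordings. Match bursts by arrival time, plot the difference between programs against efficiency, and investigate unmatched bursts or differences larger than rounding error.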